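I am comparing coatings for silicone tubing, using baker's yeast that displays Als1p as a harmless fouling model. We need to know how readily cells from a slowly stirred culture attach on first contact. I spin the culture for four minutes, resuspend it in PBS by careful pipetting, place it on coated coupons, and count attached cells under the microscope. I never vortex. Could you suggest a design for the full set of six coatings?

The four-minute spin is the step that matters here. Als proteins are activated by force, and careful pipetting after pelleting does not guarantee baseline behavior. With the related Als5p, expect that handling alone to lift initial binding by something like 70%. The size for Als1p on silicone is uncertain, so measure it.

First, remove the need for PBS. Grow the yeast in synthetic medium containing 50 mM MES at pH 5.5, check density on a throwaway sample, and transfer culture slowly onto the coupons. Dilute only with matching medium. Keep contact time identical and within ten minutes, with the same agitation and gentle rinse throughout, because the assay can itself activate cells.

Next, on one reference surface, compare this untouched culture with cells spun and resuspended in their own medium. Use three coupons per treatment from each of two or more cultures. The spun count divided by the untouched count gives the handling effect, separate from buffer chemistry.

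Rank all six coatings with untouched cells. Consider PBS only if that ratio is acceptably close to one. Do not assume slower spinning or a rest restores baseline.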